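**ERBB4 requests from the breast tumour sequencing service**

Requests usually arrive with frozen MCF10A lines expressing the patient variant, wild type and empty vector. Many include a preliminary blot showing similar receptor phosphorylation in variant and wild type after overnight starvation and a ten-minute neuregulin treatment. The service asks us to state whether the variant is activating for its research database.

Excess phosphorylation of an ERBB4 variant may appear only after days of deprivation, so a matching preliminary blot leaves the question open.

1. Thaw early passages and verify expression, because wild-type expression can fade during long culture.
2. Add an S303F line. Unless this known activator exceeds wild type, negatives cannot be interpreted.
3. Plate thinly in complete medium to leave room for growth.
4. **Next day, wash and begin eight days without EGF**, retaining 10% serum and other supplements. Feed matched wells on one schedule, with or without 50 ng/mL neuregulin-1β. This step matters most, as it reproduces growth-test conditions. The timing rests on little evidence, so run a time course if S303F fails to separate.
5. Blot day 8 lysates for phospho-ERBB4, total ERBB4 and a loading control. Report receptor abundance, since deprivation can alter it.
6. Call activation when phospho/total repeatedly exceeds wild type in the same medium. Increased growth in parallel wells strengthens the call.
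7. Take negatives into IL3-deprived Ba/F3 cells, because variants often score in only one model.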